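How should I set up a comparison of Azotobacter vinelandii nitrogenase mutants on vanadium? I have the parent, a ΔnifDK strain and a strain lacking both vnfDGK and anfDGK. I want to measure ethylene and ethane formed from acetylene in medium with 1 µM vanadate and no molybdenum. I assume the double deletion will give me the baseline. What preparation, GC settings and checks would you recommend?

Expect the double deletion to make about as much ethylene as the parent. Treating it as a baseline can underestimate its output ten- to a hundredfold. It accumulates abundant NifDK, even where the parent has little, and retains the genes for making the vanadium cofactor, FeV-co, which NifDK plausibly accepts. Both strains can give about 0.6% ethane relative to ethylene, so ethane does not identify the protein.

1. Deplete the medium biologically, since clean reagents and acid-washed glass leave 2–4 nM Mo. Incubate Mo-starved cells in it for an hour, centrifuge, filter and store in polypropylene.
2. Passage each strain at least three times with ammonium and no added Mo. Wash, then derepress with vanadate at OD600 0.3 for about eight hours.
3. Calibrate for roughly 1.7 nmol ethylene/min/mL at OD600 1. Headspace ppm ≈ 25 × rate × OD600 × culture mL × minutes / headspace mL. Refine the range with a pilot.
4. Inject about 50 µL for ethylene and 500 µL for ethane, using a cooler column (Porapak N at 60°C). Make sure you could detect 0.3% ethane before calling it absent, and do not demand 2–3% as evidence of Mo-independent activity.
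5. Use cell-free blanks for background. Include ΔnifDK, expecting about 1% ethane, and cultures with 1 µM Mo, where the parent and double deletion should be roughly eight times faster without detectable ethane.
6. Before blaming contamination, confirm the deletions by PCR and immunoblot for NifDK, VnfK and VnfG.
7. Measure cellular Mo by ICP-MS, aiming below 0.7 pmol per mL at OD600 1. Each pmol supports roughly 0.2 nmol ethylene/min, so compare that contribution with your rate.

The evidence is limited, and FeV-co insertion is inferred. Testing it requires a vanadium-free control and analysis of purified NifDK. Equal acetylene reduction also does not establish equal N2 fixation or growth.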